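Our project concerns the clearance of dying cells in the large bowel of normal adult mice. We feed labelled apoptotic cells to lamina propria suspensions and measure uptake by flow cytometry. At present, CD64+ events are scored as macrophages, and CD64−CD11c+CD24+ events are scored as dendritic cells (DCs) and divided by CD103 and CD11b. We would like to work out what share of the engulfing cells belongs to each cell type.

Start from how an engulfing cell gets its label. The cytometer records markers, and the analyst assumes that every macrophage displays CD64. In the colon, some macrophages lack CD64, F4/80, CD88 and CX3CR1 while displaying MHCII, CD11c, CD11b and CD24. They therefore land among CD103−CD11b+ DCs.

That gate thus contains three populations. Call the conventional DCs A, the colon-specific DCs B and the atypical macrophages M. If each has an uptake-positive fraction p, then:

Engulfing cells in the gate = A × pA + B × pB + M × pM.

The macrophages ingest apoptotic cells readily and the DCs do so weakly, so the last term can be large even when M is a minority. The present analysis awards all of it to DCs.

Separating the terms takes two markers. A is CD14−CD26+, B is CD14+CD26+, and M is CD14+CD26−. CD14 identifies B + M, about 30% of the gate, but calling all those cells macrophages would misassign B. CD26 tells B from M.

The procedure follows from this:

1. Add CD14 and CD26, and preferably CD88, keeping CD14 out of the dump.
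2. Among live, lineage-negative CD45+MHCII+ cells, set aside Ly6C+, CD64+ or CD88+ events, retaining the conventional macrophages for their own tally.
3. From the remainder, gate CD11c+CD24+ and then CD103−CD11b+ cells.
4. Plot CD14 versus CD26 with staining controls. Anchor CD14−CD26+ on CD103+ DCs and CD14+CD26− on conventional macrophages.
5. Count engulfing cells in A, B and M for every mouse, using matched colon segments.
6. Credit A and B to DCs and M to macrophages, then divide each cell type's total by all engulfing cells.

The lineage assignments are provisional and come from one laboratory. For a check independent of uptake, FLT3L deficiency should cut the DCs by at least half while largely sparing M.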